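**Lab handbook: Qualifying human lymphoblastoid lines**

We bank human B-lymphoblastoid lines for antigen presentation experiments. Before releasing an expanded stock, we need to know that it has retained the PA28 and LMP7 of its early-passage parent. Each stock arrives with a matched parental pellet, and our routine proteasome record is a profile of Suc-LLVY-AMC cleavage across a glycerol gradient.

1. **Require PA28 and LMP7 blots for every stock.** A normal profile cannot certify either protein. In mouse macrophages, PA28 loss can barely affect the peak. Standard β5 replaces missing LMP7, and there is unexplained disagreement over whether this lowers, preserves or raises cleavage.

2. **Calibrate first with parental, PA28-knockout and LMP7-knockout cells.** The PA28 gradient evidence is limited and other labs' findings are mixed, so our human lines may differ. Use the separation between controls and their replicate scatter to set cutoffs. Partial loss may have other effects.

3. **Lyse by freezing and thawing.** Use low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol to help preserve complexes. Keep some unfractionated lysate for the blots.

4. **Load equal protein so that profiles are comparable.** Centrifuge through 20–40% glycerol containing ATP and magnesium for 20 hours at 280,000 g.

5. **Measure the peak against the parent.** Give each fraction about 100 μM substrate for 30 minutes at 37°C. Look near 31–33% glycerol, but let the parental profile define the window, since its position may vary. Divide the stock's summed activity in that window by the parent's.

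6. **Decide release from the LMP7 and PA28β bands.** Hold any stock depleted of either, however normal its activity. Remember that PA28β may not reveal selective PA28α loss or a docking failure.

7. **Look further if PA28 and activity both fall clearly.** This suggests a second defect. In human myeloma cells, for example, PA28α knockdown can also reduce LMP7 and doubly 19S-capped particles, so lost activation need not explain a lower rate.

8. **Check cores and assembly in held stocks.** Inhibition or a shortage of cores can also weaken the signal. Blot core α subunits to assess abundance, and probe native gels for α4, Rpt6 and PA28β to see which complexes have formed.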